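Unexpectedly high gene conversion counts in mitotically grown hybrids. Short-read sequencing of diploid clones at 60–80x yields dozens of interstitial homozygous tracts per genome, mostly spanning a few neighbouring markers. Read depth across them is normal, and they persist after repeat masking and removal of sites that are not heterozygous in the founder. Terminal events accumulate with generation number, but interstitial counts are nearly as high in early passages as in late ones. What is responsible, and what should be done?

Most of these tracts are probably genotyping artefacts, since real conversions should accumulate with generations, as your terminal events do. Even at your depth, diploid calls can give false tracts, especially of two or three SNPs. The likeliest source is mapping bias: reads from the more divergent parent align poorly around indels or clustered SNPs, making neighbouring markers fail together. Unannotated paralogues can also skew calls, and neither necessarily produces obviously abnormal depth. Alternatively, the tracts are real but arose between the sequenced founder and the start of your lines.

The quickest test is to compare positions and raw allele counts across clones. Artefacts often recur in independent lines, favour the reference-like parent, retain some reads from the missing allele and look skewed in the founder. They may also revert to heterozygosity in later passages, which true LOH cannot do. Pre-existing events have identical boundaries, complete allele loss and stable inheritance, and can simply be subtracted.

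Start by counting only tracts of at least ten consecutive SNPs. This misses real short conversions, so report those separately if independently confirmed. Realign to each parental assembly separately and keep only concordant calls. Require founder allele fractions of about 0.35 to 0.65, at least 20 reads, and under 5% minor allele for homozygosity. Exclude markers within about 10 bp of indels.

Ten may not suit your hybrid and caller. If these are yeast that sporulate, sequence all four spores of a tetrad from several clones: true LOH segregates 4:0, artefacts usually 2:2. Choose the lowest cutoff that excludes all contradicted tracts.

Run independent founder libraries through the pipeline to measure false positives, and Sanger sequence about 20 tracts using primers matching both parents. Then estimate the rate from the slope of filtered counts against generations, allowing a nonzero intercept.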